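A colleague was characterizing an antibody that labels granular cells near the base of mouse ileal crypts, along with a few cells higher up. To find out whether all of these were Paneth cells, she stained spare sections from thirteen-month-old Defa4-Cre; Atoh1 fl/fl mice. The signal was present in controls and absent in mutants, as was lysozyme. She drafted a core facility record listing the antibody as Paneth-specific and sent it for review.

Stain those same mutant blocks for MUC2 and chromogranin A before approving the record. Her test assumes that only Paneth cells are missing. Although that can hold in young mice of this cross, old ones are expected to lose small intestinal goblet and enteroendocrine cells too. An antibody recognizing either could give exactly her result.

Count each lineage per crypt-villus unit against age-matched controls. Include colon from the mutants, where secretory cells persist, to show that a blank ileum is not a failed stain. Add DCLK1 and judge it separately, as ileal tuft cells need not depend on Atoh1. The age effect rests on slight evidence from a TNF-overexpressing background, which makes checking her own blocks essential.

If several lineages are depleted, the experiment shows only that the signal depends on Atoh1. She should repeat it in mutants aged six to ten weeks whose other lineages are confirmed intact, and co-stain normal ileum with the antibody and each lineage marker to identify the labeled cells directly.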